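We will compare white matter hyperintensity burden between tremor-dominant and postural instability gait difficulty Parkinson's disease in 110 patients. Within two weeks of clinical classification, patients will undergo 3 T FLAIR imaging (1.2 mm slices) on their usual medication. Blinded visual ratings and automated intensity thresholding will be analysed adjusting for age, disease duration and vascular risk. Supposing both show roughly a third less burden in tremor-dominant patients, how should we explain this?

The signal begins as extra water in damaged white matter, which FLAIR shows as bright once cerebrospinal fluid is suppressed. Diffuse injury too subtle to see is left behind, and cavitated lesions turn dark and drop out. Both losses should be greater in the more damaged brains, so they would tend to shrink your difference. Slices of 1.2 mm lose little to partial volume.

During acquisition, head movement can smear a lesion into its surroundings or create bright ghosts. Tremor could therefore bias one group, and agreement between your methods would not exclude this, since they share the same images. However, parkinsonian tremor mainly affects the limbs, the head is padded, and patients are medicated, which may also cause dyskinesia in either group. Blurring mostly costs small foci and lesion edges, whereas burden is dominated by larger periventricular and confluent lesions. Erasing a third of it would take widespread, obvious degradation, and ghosting could just as well add volume. Motion is an unlikely explanation, and ordinary image quality checks should suffice.

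At measurement, thresholding can discard faint margins or admit bright non-lesion tissue, but visual raters make different errors, so their agreement argues against a segmentation artefact. The final number is then assigned to a clinical group, and two weeks is too short for meaningful lesion change. Because that label depends on gait and balance scores, anyone whose lesions impair walking is pushed towards the gait difficulty group. That affects the causal interpretation, but the difference remains real.

I would read the result as truly lower burden in tremor-dominant patients. Most likely, coexisting white matter injury, largely from small vessel disease, disrupts frontal and subcortical pathways serving gait and balance, while tremor depends more on basal ganglia and cerebello-thalamo-cortical activity. Adjustment for vascular risk does not remove differences in actual vascular injury. Report an association consistent with lesions contributing to axial symptoms, without claiming that tremor is protective or that the subtypes are separate diseases.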